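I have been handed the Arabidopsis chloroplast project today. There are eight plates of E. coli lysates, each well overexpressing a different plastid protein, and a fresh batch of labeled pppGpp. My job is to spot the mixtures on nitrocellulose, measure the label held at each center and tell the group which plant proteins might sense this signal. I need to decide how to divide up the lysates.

These extracts contain GTP-binding proteins that also catch pppGpp, so a selective sensor could get lost among them. If I save competition for hits, I will never retest it. I will therefore screen every well both with and without 100 µM unlabeled GTP, keeping anything over 2.5 standard deviations above its own plate's mean in either condition. The plain pass preserves targets that bind both nucleotides. Evidence for the gain is slim, so I will check any protein appearing only with GTP by purifying it and measuring binding.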